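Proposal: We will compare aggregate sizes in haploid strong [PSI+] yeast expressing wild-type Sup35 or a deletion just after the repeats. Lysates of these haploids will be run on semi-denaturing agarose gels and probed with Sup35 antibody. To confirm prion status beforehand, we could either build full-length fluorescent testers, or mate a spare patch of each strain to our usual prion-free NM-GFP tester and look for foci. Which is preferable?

Review: This pairing of mutant and reporter caught my eye, because labels that enter a working structure can reshape it. A co-expressed, tagged NM fragment can erase this deletion's small increase in aggregate size, possibly by bringing in extra chaperones.

For that to happen, the fragment must be in the cells whose aggregates are sized. Here it exists only in the tester and the diploids made from spare patches. The haploids that supply the lysates never contain it, and the diploids answer only whether a prion is present.

Take the second option. Score foci with the usual tester, then run the haploid lysates side by side at matched protein levels. There is no reason to build new reporters.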